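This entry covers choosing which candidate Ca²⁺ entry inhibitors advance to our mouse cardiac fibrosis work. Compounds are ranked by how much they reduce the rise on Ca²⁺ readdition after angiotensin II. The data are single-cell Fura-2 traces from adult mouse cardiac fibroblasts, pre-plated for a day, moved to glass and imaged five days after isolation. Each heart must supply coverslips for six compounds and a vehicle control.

Most people would spread the cells thinly, but sparse fibroblasts turn myofibroblast-like and may leave no entry to inhibit.

1. Seed 10,000 cells in 10 µL on dry glass, at most 6 mm across, to exceed about 300 cells/mm².
2. Incubate humidified for 1–2 hours before gently adding 1–2 mL of medium, so cells attach close together.
3. Image patch centers at matched density and age, because differences can mimic inhibition.
4. Confirm entry in vehicle controls before ranking, since the target is provisional. If entry is absent, test several densities.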